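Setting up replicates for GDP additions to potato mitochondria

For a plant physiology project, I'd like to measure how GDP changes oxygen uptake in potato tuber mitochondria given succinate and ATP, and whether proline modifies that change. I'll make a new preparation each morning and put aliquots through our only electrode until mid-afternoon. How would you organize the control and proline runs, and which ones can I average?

Best answer: Start with three identical, untreated GDP traces from one fresh preparation. Use a clean chamber, space them about 20 minutes apart, and write down the time since isolation.

The reason comes from wild-type baker's yeast mitochondria on succinate and ATP. There, 1 mM GDP roughly doubles respiration on the first trace but lifts it only about a quarter on later ones. Including that first value among the controls can make an inactive compound resemble an inhibitor, and no ordering within a preparation cancels it, as only one sample can be first. Potato may behave differently, which is what your three traces will tell you.

If the first stands out, give every preparation an untreated opening run and report that by itself. Continue with vehicle at the same spacing until two consecutive responses agree. Then alternate proline and vehicle, finish on vehicle to show that the response held, and average only within that steady stretch.

If all three match, interleave your conditions and pool each one's runs as usual, including the first.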